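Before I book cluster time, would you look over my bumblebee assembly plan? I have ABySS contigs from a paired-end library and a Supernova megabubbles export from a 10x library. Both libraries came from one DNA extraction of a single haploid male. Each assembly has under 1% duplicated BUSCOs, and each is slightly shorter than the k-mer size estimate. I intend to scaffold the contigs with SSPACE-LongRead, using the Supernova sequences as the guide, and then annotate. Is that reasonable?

Yes, go ahead. A megabubbles guide causes trouble when it holds two haplotypes from a diploid animal, or alleles from a pool, because scaffolding can place them at separate loci and falsely duplicate much of the gene set. That situation calls for one individual's pseudo-haplotype, checked and purged as necessary. All your DNA came from one haploid male, so there is no second haplotype to carry over. Your BUSCO scores and assembly lengths agree with that.

The ordinary workflow will serve.

1. Screen both assemblies for adapters and microbial contamination, and set the mitochondrial sequence aside. Record length, N50, gap content and BUSCO completeness as a baseline.

2. Run SSPACE-LongRead with the ABySS assembly as the contigs and the existing Supernova export as the long sequences. Start with the default settings and save the linkage evidence.

3. Recalculate the baseline statistics on the output. Continuity should improve over the ABySS contigs, while completeness holds or rises. Compare it with the Supernova assembly alone as well, and carry forward whichever is better.

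4. Map the paired-end and linked reads to the scaffolds. Inspect joins with conflicting read pairs or an abrupt loss of shared barcodes, and break those that the reads contradict.

5. Close what gaps you can with the paired-end reads, then polish with the same male's data.

6. Build a repeat library, soft-mask the genome, and predict genes using bee proteins and any RNA-seq you have.

7. Assess the annotation with BUSCO, supplying one isoform per gene so that splice variants are not counted as copies.

You do not need another library, a different export or a haplotig purge. With no allelic copies to remove, purging would only risk discarding real paralogs and repeats.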